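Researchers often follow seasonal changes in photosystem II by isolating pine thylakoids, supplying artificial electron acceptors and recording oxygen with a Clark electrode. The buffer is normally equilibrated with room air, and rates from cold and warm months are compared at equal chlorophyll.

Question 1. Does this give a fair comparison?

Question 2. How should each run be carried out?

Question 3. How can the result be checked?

**Answer 1.** It overstates the seasonal loss. Light-driven oxygen uptake continues despite the acceptors, shortening the summer rise and potentially reversing the early-spring trace.

**Answer 2.** Remove the oxygen that feeds this uptake. Bubble nitrogen until the reading is zero, add thylakoids in the dark, and continue until the oxygen they introduced is gone. Seal, illuminate at once and measure the initial net slope.

**Answer 3.** Repeat with identical aliquots in air, where lower or falling traces reveal interference. This matters because the evidence is limited and comes from Scots pine.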